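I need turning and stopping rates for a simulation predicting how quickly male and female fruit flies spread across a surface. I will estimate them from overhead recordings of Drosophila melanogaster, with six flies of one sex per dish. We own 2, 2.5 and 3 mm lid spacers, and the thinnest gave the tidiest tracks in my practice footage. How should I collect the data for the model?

Use the 3 mm spacers. Flies still walk under a 2 mm lid, but their locomotion changes, roughly half again as much in females, so your model could reproduce confinement as a sex difference in spreading. Do not assume that 2.5 mm avoids this.

Fit the model to per-video averages, which largely tolerate identity swaps, and confirm that on a few hand-corrected recordings. Estimate edge and centre rates separately, because pooling can hide central changes. Even 3 mm is not proven neutral, so check a taller spacer before extrapolating to open surfaces.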